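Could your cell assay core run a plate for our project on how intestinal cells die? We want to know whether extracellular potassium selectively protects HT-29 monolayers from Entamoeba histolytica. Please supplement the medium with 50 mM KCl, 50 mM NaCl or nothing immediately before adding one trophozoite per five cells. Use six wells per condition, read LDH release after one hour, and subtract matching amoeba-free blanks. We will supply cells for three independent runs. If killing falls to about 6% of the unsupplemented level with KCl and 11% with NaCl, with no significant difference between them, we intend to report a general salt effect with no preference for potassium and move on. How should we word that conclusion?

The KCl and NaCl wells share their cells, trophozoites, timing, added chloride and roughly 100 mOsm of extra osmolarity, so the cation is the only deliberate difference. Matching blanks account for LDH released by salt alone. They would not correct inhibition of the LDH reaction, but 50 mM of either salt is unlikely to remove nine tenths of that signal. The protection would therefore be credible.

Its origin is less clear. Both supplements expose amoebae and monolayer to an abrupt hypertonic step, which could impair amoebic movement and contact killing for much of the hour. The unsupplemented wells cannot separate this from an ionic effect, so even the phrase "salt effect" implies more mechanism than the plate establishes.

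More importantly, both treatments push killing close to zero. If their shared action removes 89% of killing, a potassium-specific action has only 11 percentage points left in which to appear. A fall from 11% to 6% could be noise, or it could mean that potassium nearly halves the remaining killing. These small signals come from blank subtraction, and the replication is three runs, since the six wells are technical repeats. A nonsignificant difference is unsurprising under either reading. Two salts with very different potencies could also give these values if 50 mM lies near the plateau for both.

What if potassium gave half its protection at 5 mM, while sodium needed 20 mM? With reasonably steep curves, both would be near the floor at 50 mM, yet at 10 mM one would prevent most killing and the other rather little. If the salts were equivalent, their protection would instead fade together on dilution. Lower doses therefore separate the two readings, which more wells at 50 mM cannot do. They also shrink the hypertonic step, while keeping it matched between salts.

Your figures cannot say where either curve falls, or whether there is any gap between them. That has to be measured, so the series should reach down to additions smaller than the roughly 5 mM potassium already in the medium.

For now, write: "At 50 mM, both salts nearly abolished killing, which could conceal a difference in potency." Before concluding anything about preference, have us titrate KCl and NaCl in twofold steps from about 1.5 to 50 mM added, with matching blanks in all three runs, and compare the concentrations that halve killing.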